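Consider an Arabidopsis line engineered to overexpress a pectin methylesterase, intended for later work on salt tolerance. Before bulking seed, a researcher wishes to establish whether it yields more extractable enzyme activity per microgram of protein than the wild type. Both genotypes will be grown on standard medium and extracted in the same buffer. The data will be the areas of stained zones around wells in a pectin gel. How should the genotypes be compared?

Most people would load the extracts side by side on a common gel, and here that is correct.

Such a comparison can mislead when the question is whether salt treatment affects the enzyme in the plant. Salt-treated and untreated Arabidopsis seedlings give similar extractable activity, although sodium salt in the gel strongly raises measured activity and the treated seedlings' soluble pectin gives stronger de-esterification signals. That question calls for gels with and without added salt, together with antibody probing of wall pectin.

In this example, however, activity extracted and measured under identical conditions is itself the quantity wanted. The line's eventual use does not alter that.

Prepare independent extracts of each genotype, load 5 µg protein per well in matched buffer volumes, and include boiled extract as a negative control. Incubate overnight at 37°C, stain, and compare halo areas across the replicates. If the overexpressor consistently gives larger halos, record that it has higher extractable activity and proceed to bulk the seed.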